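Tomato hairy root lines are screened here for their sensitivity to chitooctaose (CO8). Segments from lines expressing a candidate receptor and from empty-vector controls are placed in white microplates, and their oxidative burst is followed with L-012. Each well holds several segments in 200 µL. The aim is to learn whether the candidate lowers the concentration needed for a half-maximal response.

Several living segments share very little liquid, so their chitinases may deplete CO8 and make a line seem insensitive. Medicago roots can remove roughly half within ten minutes, but tomato's rate needs checking.

1. Track bath CO8 by MALDI-TOF, with and without acetazolamide, to see whether this chitinase inhibitor is needed and works.
2. Rest segments overnight in water to let wound responses fade, then give 1 mM acetazolamide for 30 minutes. Match pH and DMSO, ideally 0.1%, in untreated wells.
3. **Keep 1 mM acetazolamide in the treated wells' CO8 solution**, because enzyme secretion continues after any wash. Include 0.5 mM L-012 and 10 µg/mL horseradish peroxidase, and record immediately through the burst.
4. Cover about 0.1 nM to 10 µM in both conditions. Subtract their respective blanks and fit separate Hill curves, because maxima may differ.
5. Test the drug with flg22 and with tissue-free peroxide to reveal unrelated effects.
6. Report both EC50 values. Favor the protected one for comparing lines, remembering that some digestion persists.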